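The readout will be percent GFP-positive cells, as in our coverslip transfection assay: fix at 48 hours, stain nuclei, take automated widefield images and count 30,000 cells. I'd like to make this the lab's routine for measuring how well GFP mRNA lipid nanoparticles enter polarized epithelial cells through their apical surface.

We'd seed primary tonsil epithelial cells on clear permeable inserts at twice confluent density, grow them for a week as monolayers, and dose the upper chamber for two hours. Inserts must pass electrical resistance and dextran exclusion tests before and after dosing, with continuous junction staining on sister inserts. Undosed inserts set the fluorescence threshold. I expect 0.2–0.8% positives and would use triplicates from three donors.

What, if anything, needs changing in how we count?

At 0.2–0.8%, you'd have 60 to 240 positives among 30,000 cells, so counting error is about 6–13% per insert. That's workable with triplicates and three donors. Undosed inserts account for membrane and cell autofluorescence. GFP also requires endosomal escape and translation, so we're measuring productive delivery, which is a sensible meaning of entry for mRNA.

Now, if the particles enter through intact apical membrane, we'd see a few green cells in a sheet that passes its barrier tests. What if they can't enter that way at all? They could still reach cells beside a tiny gap, at an extrusion site or around the insert rim, where basolateral membrane may be exposed. And after seeding at twice confluent density, a few poorly polarized cells could be sitting on top. One such transfected cell in every two hundred would supply your whole signal.

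Would the checks catch that? Resistance and dextran average over the insert, so a few small defects can pass, and cells on top needn't cause any leak. Junction staining on sister inserts shows that the cultures are generally good, but says nothing about the particular cells that turned green. On a coverslip, it didn't matter which surface a particle used. Here that is the whole claim, and nuclei plus GFP would give the same count either way. More cells or donors wouldn't separate the two.

So the count needs to record where each positive sits. I'd stain junctions, with ZO-1 for example, on the dosed inserts themselves, keep the widefield scan to find positives, and revisit those with confocal stacks. Count a cell as apically transfected only if it lies within the monolayer, has a complete junctional ring, and is beyond a preset distance from gaps, piles and the rim. Apply the same area exclusions to the denominator and report the other positives separately. A fixed image can't exclude a junction that opened during dosing and later healed, so I'd adopt this as the routine and call the result "GFP-positive cells in intact monolayer after apical dosing."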